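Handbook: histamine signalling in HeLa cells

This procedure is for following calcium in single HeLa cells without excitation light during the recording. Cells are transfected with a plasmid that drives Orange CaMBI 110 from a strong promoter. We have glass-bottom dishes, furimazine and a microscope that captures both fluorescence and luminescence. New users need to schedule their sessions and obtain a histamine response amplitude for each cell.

Record as early as the signal allows. Extra expression time seems a cheap source of light, but overexpressed CaMBI forms puncta. Such cells remain fluorescent while giving little bioluminescence and no response.

1. Find your window with a pilot dish. In neurons given high-dose AAV, day 4 is usable and day 5 can be too late. That guide is thinly supported and does not set the day for transfected HeLa cells.
2. Inspect fluorescence at high magnification daily, and log the punctate fraction. Begin the day after transfection, because plasmids express quickly.
3. Stagger your transfections. A missed session can then be repeated on cells at the same stage.
4. Start recording once fluorescence is diffuse and a sister dish gives measurable luminescence that rises with histamine. Further delay risks losing usable cells.
5. Diagnose weak light by fluorescence. Faint, uniform cells may benefit from one more day. If you see puncta, transfect fresh cells and image earlier, or try less DNA.
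6. Mark punctate cells for exclusion before opening any traces, and report the fraction. Keeping them lowers the average, while selecting by response would inflate it.
7. Collect light efficiently. Start with 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. Capture a baseline before adding histamine.
8. Correct for substrate consumption, which makes the baseline fall. For short recordings, fit background-subtracted, unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the starting level, P the plateau and k the decay rate. Report L(t)/B(t) − 1, where L is background-subtracted luminescence.
9. Run a calcium-insensitive luciferase control, which should barely change. Diffuse CaMBI cells should brighten modestly, since the sensor's full range may be only about threefold.

If the window proves impractical, consider BRIC, an indicator that uses diphenylterazine and appears less prone to puncta.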